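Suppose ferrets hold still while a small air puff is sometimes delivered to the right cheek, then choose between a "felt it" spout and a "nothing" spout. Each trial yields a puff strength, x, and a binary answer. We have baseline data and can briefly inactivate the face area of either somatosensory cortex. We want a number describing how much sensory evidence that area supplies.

Most people would first subtract the ipsilateral inactivation threshold from the contralateral one. To see what that measures, write the baseline log odds of "yes" as a + kx.

Let contralateral inactivation remove sensitivity s and add a push u toward "no". Let ipsilateral inactivation add a push v toward "yes". The log odds become (a − u) + (k − s)x and (a + v) + kx.

Threshold is where log odds equal zero. Even with s = 0, the thresholds therefore differ by (u + v)/k. Comparing against baseline still leaves u/k.

If the pushes add, inactivating both sides gives (a − u + v) + (k − s)x. When u equals v, only the sensory loss survives. In practice s may be small and missed by unilateral fits, so this condition must actually be run.

Thus, interleave all three inactivations with baseline, match suppression per site, include x = 0, and estimate s as baseline slope minus bilateral slope. Cancellation is an assumption with thin, mixed support from mice. First verify that bilateral intercepts and false alarms return to baseline.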